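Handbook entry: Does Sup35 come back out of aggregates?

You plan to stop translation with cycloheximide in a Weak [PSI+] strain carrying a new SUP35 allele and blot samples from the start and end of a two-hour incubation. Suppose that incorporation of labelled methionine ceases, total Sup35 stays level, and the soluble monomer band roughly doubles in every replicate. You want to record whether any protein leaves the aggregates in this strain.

1. Check the direction of the change. Soluble Sup35 normally falls during a chase of wild-type Weak or Sc37 cells, so a flat band can conceal a mutant's effect. Your band clearly rises.
2. Confirm equal loading and a steady total, because an overloaded lane could imitate a gain.
3. Divide the final soluble signal by the starting signal and compare with 1 as usual. A falling baseline can hide a rise but cannot create one.
4. Record that Sup35 is released from aggregates, since new synthesis cannot have supplied the extra monomer.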